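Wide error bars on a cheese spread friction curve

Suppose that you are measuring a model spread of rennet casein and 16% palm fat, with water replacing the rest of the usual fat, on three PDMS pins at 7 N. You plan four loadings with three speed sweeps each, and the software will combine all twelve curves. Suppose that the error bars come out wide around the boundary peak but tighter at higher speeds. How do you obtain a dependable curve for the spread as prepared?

Look first at whether the software is combining different sweep numbers. In this kind of spread, the boundary peak is taller and broader on the first sweep than on the next two. Combining them turns a systematic change into apparent noise and understates the peak of the intact material. Deleting the first sweep may tidy the plot, but it leaves only measurements of spread that has already been sheared.

1. Export the individual curves and label each by loading and sweep number. Make sure that each loading was a fresh 1 g aliquot on clean surfaces, and repeat any that was not.

2. Average the four first sweeps at each speed and calculate their standard deviation. Repeat for the second sweeps and then the third. Each mean has four replicates.

3. Overlay the three means. Expect the clearest separation around the boundary peak and less at 2–200 mm/s. A local dip at 0.3–0.5 mm/s in the first curve is usual for water-replaced spreads, so leave it in.

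4. Test the pins. After a third sweep, clean the surfaces and run another fresh aliquot on the same set. If the high initial peak reappears, the change cannot be put down to running-in alone. If it does not, condition the pins and measure again.

5. Describe the change as a lowering and narrowing of the peak. Fat droplets might be merging into a lubricating film, or the casein gel might be breaking down, but neither explanation has been demonstrated. A claim of emulsion breakdown needs evidence such as microscopy of the sheared sample.

6. Reserve pooling for samples whose sweeps agree within replicate scatter. Spreads with plenty of corn dextrin as their only fat replacer change less and are the likeliest candidates.

Once the pins pass, report the mean first sweep as your spread's curve, and show the second and third separately.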